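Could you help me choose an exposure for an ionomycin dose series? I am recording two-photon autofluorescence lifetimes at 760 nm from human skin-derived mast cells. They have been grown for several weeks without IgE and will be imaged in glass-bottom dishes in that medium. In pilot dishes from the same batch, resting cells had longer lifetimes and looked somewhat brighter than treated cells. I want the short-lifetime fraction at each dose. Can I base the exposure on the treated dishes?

Yes, set the exposure from the dimmer, ionomycin-treated cells in your pilot. Keep the same safe power and binning, and multiply the pilot time by the photons your fit requires divided by the binned photons those cells gave. Place the detection threshold low enough to include the faint ones while staying above background.

That choice would mislead you if you were carrying it into living dermis, where long-lifetime cells become the dimmer group by a factor approaching three. IgE-sensitized cultures can also reverse, more mildly. Your cells have spent weeks without IgE and are staying in dishes, so your pilot represents the very preparation you will measure. The order you saw is the one expected for unsensitized cultures, and an exposure sufficient for treated cells will also cover resting ones.

Use those settings across the whole series, include a vehicle control, and image at a consistent time after addition. Fit two exponentials, apply the same lifetime boundaries to every dish, and plot the short-lifetime fraction against dose, treating dishes as your replicates.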